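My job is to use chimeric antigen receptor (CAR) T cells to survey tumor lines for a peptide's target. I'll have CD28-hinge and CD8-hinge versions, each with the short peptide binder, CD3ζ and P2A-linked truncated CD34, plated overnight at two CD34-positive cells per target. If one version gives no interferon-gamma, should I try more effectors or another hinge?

Both options assume that evidence of expression means a working product exists. An early readout stays positive when something later breaks. In flies, inserted small RNAs can be abundant by sequencing yet have no effect, possibly because a neighboring selection marker misroutes them.

My early readout is CD34. It can look healthy while one of two related CARs barely accumulates, though nobody knows why. I'd overcount armed cells and might discard a good hinge, and extra cells wouldn't make things fair.

Since the peptide is hard to stain, I'll lyse five million cells per construct around day five, before normalizing, and blot for cytoplasmic CD3ζ beside untransduced cells. If the endogenous 16 kDa band appears without a convincing heavier CAR band, that's an expression failure. Then I'll sequence the plasmid and retest the same hinge without the marker cassette.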